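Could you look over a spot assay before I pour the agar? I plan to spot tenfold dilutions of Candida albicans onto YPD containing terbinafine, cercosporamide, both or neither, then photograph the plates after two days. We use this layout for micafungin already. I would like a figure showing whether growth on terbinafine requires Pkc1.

Pour the inhibitor plates with staurosporine. Despite its better selectivity, cercosporamide can hide Pkc1's contribution when terbinafine is the partner, and it reportedly lets hypersensitive mutants resist the drug. Success with micafungin cannot validate a different pairing. Since the limited evidence may not transfer exactly to your agar, first find the highest staurosporine dose that barely affects spots. Then compare your four conditions at a partly inhibitory terbinafine level. Include a hypersensitive strain if possible, as its rescue would expose interference. Weaker growth specific to the combination implicates Pkc1, but staurosporine's broad activity makes genetic confirmation necessary.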